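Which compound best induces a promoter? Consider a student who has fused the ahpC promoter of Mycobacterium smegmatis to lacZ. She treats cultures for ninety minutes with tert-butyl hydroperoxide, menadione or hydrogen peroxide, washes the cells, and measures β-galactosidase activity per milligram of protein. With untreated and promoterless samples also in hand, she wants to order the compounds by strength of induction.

Dividing treated by untreated activity can misorder these compounds, because each oxidant may inactivate the reporter or hinder its translation to a different degree. Washing cannot reverse this, and promoterless samples cannot reveal it. She should instead compare ahpC mRNA by quantitative RT-PCR, normalized to a stable reference.

Enzyme activity becomes trustworthy only when each dose passes two checks. Extract containing ready-made LacZ must retain its activity over ninety minutes of exposure, relative to solvent. An identically treated constitutive fusion must also show no fall in activity relative to its lacZ mRNA.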